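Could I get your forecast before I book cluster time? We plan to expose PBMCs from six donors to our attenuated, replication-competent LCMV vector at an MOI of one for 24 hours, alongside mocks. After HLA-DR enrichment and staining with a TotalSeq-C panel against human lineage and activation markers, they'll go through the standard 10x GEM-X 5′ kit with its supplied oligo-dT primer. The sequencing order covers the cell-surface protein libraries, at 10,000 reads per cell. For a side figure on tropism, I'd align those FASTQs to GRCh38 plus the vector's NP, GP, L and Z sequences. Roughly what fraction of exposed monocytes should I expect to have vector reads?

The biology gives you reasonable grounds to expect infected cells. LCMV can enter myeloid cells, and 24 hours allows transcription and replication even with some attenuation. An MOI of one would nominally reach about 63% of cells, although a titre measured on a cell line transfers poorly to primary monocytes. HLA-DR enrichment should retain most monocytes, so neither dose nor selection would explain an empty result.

What matters next is which library you are sequencing. The cell-surface protein library is made from the short DNA tags on the TotalSeq-C antibodies, separated from the cellular cDNA and amplified with its own primers. Its reads identify a cell, a molecule and an antibody against a human marker. Vector sequence is absent whatever the depth or reference, apart from stray carryover or misalignment.

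The forecast would be different for gene expression libraries. Arenavirus RNAs have no poly(A) tails, and one couldn't predict from that how well oligo-dT would recover them. Experimental testing of the standard 5′ kit, so far with few vectors and conditions, shows that it picks them up well enough to map tropism, with roughly a third of monocytes positive a day after exposure. Why it works is uncertain. None of that cDNA is in your order, though.

So expect essentially 0% in these FASTQs, just as in the mocks, and skip this alignment. For the side figure, add the gene expression libraries to the order, keeping the supplied primer, and align those to GRCh38 plus NP, GP, L and Z.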